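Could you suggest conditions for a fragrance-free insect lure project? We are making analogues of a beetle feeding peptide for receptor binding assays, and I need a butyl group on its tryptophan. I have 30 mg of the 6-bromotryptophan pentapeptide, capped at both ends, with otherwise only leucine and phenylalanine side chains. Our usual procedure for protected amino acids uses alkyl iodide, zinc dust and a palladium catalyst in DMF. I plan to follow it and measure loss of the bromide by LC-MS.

A bromopeptide can disappear from an LC-MS trace by losing bromine as well as by coupling. Hydrophobic pentapeptides like yours often dissolve poorly in neat DMF, where they tend to stall and debrominate, so change the solvent first.

Start with anhydrous 3:2 DMF/DMSO and check dissolution at your working concentration. DMSO dissolves such peptides and the coupling tolerates it, but it works best as the minority solvent. The ratio rests on limited evidence, so also try 3:1 on a small portion.

Degas the peptide solution with argon for 30 minutes. Put acid-washed, vacuum-dried zinc (4.4 equivalents) and Pd(amphos)2Cl2 (10 mol%) under argon. Add solvent, iodobutane (four to five equivalents) and then the peptide. Purge for five minutes, seal and stir vigorously at 40 °C for 24–48 hours. Cool, centrifuge and purify by reversed-phase HPLC.

At 220 nm, integrate product, bromide and the debrominated peptide, which is 78 Da below the bromine-79 starting material. Aim for 80–90% product and under 10% debromination. If you fall well short, revisit solubility and dryness before adding reagents.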